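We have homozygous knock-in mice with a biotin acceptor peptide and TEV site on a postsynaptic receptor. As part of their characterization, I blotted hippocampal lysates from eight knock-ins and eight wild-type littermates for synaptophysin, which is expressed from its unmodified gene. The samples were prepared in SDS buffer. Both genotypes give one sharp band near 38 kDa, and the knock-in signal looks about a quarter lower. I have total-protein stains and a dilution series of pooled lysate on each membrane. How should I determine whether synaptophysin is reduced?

Ordinary densitometry on your existing blots will answer this. A tag can distort a genotype comparison when the protein being measured carries it in only one group. The tagged form may smear and be detected less efficiently, and then both genotypes need to be run with and without protease, with abundance judged after cleavage. Your tag is on the receptor, however. Synaptophysin is the same untagged protein in all sixteen mice, so TEV would have nothing to remove from it.

1. Use the dilution series to confirm that both synaptophysin and total-protein signals lie within the linear range. If they do not, shorten the exposure or repeat with less lysate.
2. Inspect the total-protein images for bubbles and uneven transfer. Check that each membrane carries both genotypes.
3. With genotype labels hidden, measure every band using the same box size and background subtraction.
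4. Divide each band signal by the total-protein signal in its lane. If you are combining membranes, scale the values to the same pooled reference on each.
5. Average any technical repeats so that each mouse contributes one value.
6. Calculate R = mean knock-in signal / mean wild-type signal. Obtain a 95% confidence interval across animals, for example by Fieller's method, and account for litter if the mice were sampled as matched pairs.
7. Plot the individual values, and report R with its interval and a representative blot.

If the interval lies wholly below one, report reduced hippocampal synaptophysin in the knock-in. If it includes one, say that a reduction has not been established, and give the range of differences compatible with the data. Explaining any decrease would take further experiments, but your SDS lysates are suitable for measuring it.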